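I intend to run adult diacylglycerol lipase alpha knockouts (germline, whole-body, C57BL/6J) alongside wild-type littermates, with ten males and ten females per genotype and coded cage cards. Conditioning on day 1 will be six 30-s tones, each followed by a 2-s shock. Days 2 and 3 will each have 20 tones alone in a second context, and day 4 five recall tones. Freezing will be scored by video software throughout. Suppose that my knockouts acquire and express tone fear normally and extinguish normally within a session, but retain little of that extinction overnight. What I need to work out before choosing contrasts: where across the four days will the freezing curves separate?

Before we draw anything, let's ask what the assay assumes. Freezing was established in healthy rodents that hear the tone, feel the shock and move about when unafraid. Our mice have had much less 2-AG throughout life, which can affect anxiety and activity, so could the software count some other stillness as fear? To shift where the curves separate, that effect would have to be sizeable, and it should then appear during conditioning or the first extinction session too. We have supposed that both are normal, so this is unlikely, and pre-tone freezing gives us a check.

These knockouts can also be prone to seizures, and stillness afterwards could be scored as freezing. But episodes would have to be frequent and concentrated on days 3 and 4 to create our pattern. Occasional events would be visible on video and would not move the expected point of separation.

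Now we can draw. On day 1, the curves rise together. On day 2, they start equally high and fall together, because that first night tests retention of fear, which is intact. The night after day 2 is the first time there is any extinction to retain. Wild types return with partial recovery of freezing, while knockouts rebound nearly to their original level. Both decline during day 3, probably converging as wild types approach their floor, and the knockouts rebound again overnight.

So the curves first separate on the opening tones of day 3, and separate clearly again on day 4, with knockouts higher both times. Our main contrast should be genotype by the change from the last block of day 2 to the first block of day 3, using perhaps four or five tones per block. Day 4 recall provides the second contrast. Whole-session averages would dilute the day 3 effect.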